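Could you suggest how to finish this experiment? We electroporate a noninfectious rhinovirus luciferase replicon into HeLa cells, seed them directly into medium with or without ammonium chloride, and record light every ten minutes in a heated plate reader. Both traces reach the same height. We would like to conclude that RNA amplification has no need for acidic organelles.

Traces like these come from repeatedly reading cells with one exposure history, so frequent readings still test just one schedule. Drug supplied at seeding can appear harmless even when introducing it during amplification would inhibit strongly. Whether replicons behave this way needs checking.

Use your control trace to locate the exponential climb. Inject the same dose into previously untreated wells at closely spaced times before, within and after it, pairing each with a vehicle injection. Compare light and RNA at a shared endpoint. Conclude independence only if nothing changes despite measured organelle neutralization.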